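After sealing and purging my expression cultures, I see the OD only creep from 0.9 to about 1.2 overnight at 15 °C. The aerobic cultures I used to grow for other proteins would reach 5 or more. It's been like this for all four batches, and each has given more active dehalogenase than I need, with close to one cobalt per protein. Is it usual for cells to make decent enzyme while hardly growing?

Yes, that's quite usual, and nothing is wrong. Without oxygen, E. coli gets far less energy from its food, and 15 °C slows it further, but the cells you grew before sealing can still make protein without dividing much. Slow production probably helps your dehalogenase by giving folding and cofactor insertion time to keep up.

With four active batches and close to one cobalt per protein, I'd keep the protocol as it is.

- Record wet pellet weight and specific activity for each batch, since these will reveal any drift better than final OD.
- If you ever need more enzyme, add bottles with the same fill volume and purge, because pushing the density could cost you cofactor loading.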